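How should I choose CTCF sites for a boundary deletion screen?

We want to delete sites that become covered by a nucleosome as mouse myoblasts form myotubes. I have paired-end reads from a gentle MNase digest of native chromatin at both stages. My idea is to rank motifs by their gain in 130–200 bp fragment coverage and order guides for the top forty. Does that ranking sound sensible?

Best answer: It could miss your best candidates. Bound CTCF sites can yield roughly 122–137 bp fragments, so replacing factor with nucleosome might barely change your score. Track that class separately, and shortlist sites where 162–188 bp nucleosomes, which retain linker, move inward from the flanks. Exclude 138–161 bp. Results vary between labs, so verify the cutoffs by plotting length against position at bound motifs. Central fragments may include fragile nucleosomes, so before ordering guides, check CTCF ChIP at both stages and H3 ChIP after gentle and heavier digestion.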